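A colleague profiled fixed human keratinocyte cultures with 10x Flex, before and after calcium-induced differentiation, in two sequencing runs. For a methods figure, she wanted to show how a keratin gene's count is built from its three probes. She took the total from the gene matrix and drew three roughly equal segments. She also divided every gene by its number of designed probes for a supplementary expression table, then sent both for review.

The segments need to come from measured probe counts. Probes against one transcript can be more than a hundredfold apart, so even a plentiful keratin may owe almost its entire total to one of them. Equal segments could greatly exaggerate the others. The table rests on the same assumption: dividing by three leaves a gene with one working probe about threefold below an equally abundant gene with three.

I recommend the following revision.

1. Load the raw probe-by-barcode matrix and keep only barcodes called as cells. The gene matrix cannot reveal the split.
2. Pool both culture conditions and calculate the mean of each probe, including cells with zero counts.
3. Redraw the figure using share = probe mean / sum of that gene's probe means.
4. For the table, calculate r = probe mean / largest probe mean for that gene. Treat r cautiously where the gene is barely detected.
5. Plot r and remove probes below 0.2. This threshold is a rule of thumb, so try 0.1 and 0.3 as well.
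6. Count the survivors and apply one list to both runs, since separate lists could create a batch effect. Losing roughly a third would be unsurprising, but that expectation rests on little evidence and is not a goal.
7. In every cell, divide each gene's summed retained counts by its number of retained probes. Normalize afterward.

For the featured keratins, she should confirm that the leading probe follows the expected basal or differentiated cells, because a strong signal can be off-target. She should also look for rare cells in which a removed probe is informative.

The revised table should be compared with default sums, as it is neither proven more accurate nor an absolute measure. Sums usually remain adequate for following one gene through differentiation, and models requiring integers still need them.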